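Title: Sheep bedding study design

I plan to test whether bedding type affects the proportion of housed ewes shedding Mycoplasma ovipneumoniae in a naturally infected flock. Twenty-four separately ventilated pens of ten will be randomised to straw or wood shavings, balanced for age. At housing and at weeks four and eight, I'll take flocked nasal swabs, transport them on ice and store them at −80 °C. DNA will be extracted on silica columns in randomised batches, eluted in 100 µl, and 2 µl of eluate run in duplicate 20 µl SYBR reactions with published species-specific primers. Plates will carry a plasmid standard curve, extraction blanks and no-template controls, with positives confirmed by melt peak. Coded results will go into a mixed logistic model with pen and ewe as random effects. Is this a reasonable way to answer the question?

Bedding is applied to pens, so the comparison rests on twelve pens per treatment. Randomisation, separate ventilation and the pen effect handle that structure appropriately, while swabs at housing capture initial differences in infection. Freezing may kill mycoplasmas, but it preserves the DNA being measured. SYBR dye reports any double-stranded product, although specific primers, melt peaks and blanks make widespread false positives unlikely.

Bedding also has a route into the assay itself. Ewes breathe its dust and push their noses into it, so flocked swabs will collect some along with mucus. Wood can release tannins, other phenolics and resins that reduce DNA recovery, inhibit polymerase or quench fluorescence. Straw brings its own polysaccharides and soil residues, and there is no reason to expect equal interference. Weakly positive ewes could therefore test negative more often on one bedding, creating an apparent difference in shedding or hiding a real one.

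The extraction offers considerable protection. Silica columns remove most inhibitors, and the eluate makes up only a tenth of each reaction. Some plant phenolics nevertheless carry through, and each well receives just two percent of the extract, leaving light shedders close to the detection limit. None of the listed controls would reveal the problem, because plasmid standards and blanks contain no nasal material. Duplicate wells share the same contaminants, baseline swabs precede exposure to the assigned bedding, and randomising batches cannot remove an effect that travels with the treatment.

The design is reasonable with one addition. Put a fixed, modest amount of unrelated control DNA into every sample at lysis, measure it in a separate reaction, and compare its recovery between beddings and against spiked blanks. Samples exceeding a preset delay should be cleaned up and retested before being called negative. Serious interference is possible rather than probable after column purification, but it would mimic exactly the effect being sought. With comparable recovery, a bedding difference in detectable shedding could be accepted with fair confidence.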